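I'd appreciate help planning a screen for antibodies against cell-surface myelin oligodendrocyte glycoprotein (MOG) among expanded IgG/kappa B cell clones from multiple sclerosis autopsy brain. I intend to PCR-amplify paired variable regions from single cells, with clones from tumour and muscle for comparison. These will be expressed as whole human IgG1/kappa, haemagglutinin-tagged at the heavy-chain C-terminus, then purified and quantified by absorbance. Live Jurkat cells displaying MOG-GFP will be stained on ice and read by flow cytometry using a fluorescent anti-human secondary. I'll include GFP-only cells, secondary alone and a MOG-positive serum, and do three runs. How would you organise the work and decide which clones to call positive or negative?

The haemagglutinin tag catches the eye, but it sits far from the binding site and should leave polyclonal anti-human IgG detection intact. Your live-cell design suits conformational MOG antibodies.

Confirm chain pairing and IgG integrity, then screen brain, tumour and muscle clones together at one concentration, around 10 µg/ml. Gate on live single cells with matched GFP brightness, and divide median secondary fluorescence on MOG-GFP cells by that on GFP-only cells. Fix a cutoff beforehand, such as the comparison clones' mean ratio plus three standard deviations. Call clones positive if they exceed it in all three runs and binding titrates. Retest borderline clones, and call the rest negative provided the serum stained clearly.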